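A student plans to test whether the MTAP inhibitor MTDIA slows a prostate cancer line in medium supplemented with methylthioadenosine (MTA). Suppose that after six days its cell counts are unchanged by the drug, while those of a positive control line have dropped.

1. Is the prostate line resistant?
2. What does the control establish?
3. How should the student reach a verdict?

1. It is too early to say. With MTDIA and added MTA, prostate cancer lines appear resistant for four to six days, then respond at nanomolar doses by day 12.

2. It establishes that the drug is active. A faster line cannot show that another line has been exposed for long enough.

3. The student should run vehicle, 100 nM MTDIA, 20 µM MTA and the combination for 12 days, refreshing every two days and counting every four. Clearly fewer cells with the combination than with MTA alone means the line should be classed as responsive.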